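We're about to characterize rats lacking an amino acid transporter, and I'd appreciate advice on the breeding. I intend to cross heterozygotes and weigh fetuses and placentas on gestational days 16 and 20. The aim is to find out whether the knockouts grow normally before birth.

Comparing knockouts only with wild-type siblings is customary, but it misses anything affecting the entire litter. In one C57BL/6J mouse line, Dio3 intercross fetuses of every genotype are similarly underweight around day 14.5. Whether that extends to your rats is unproven, so take this design as a starting point. At both ages, run simultaneous wild-type × wild-type matings, matched for colony, age and parity. Keep the two wild-type groups apart and check whether their litter means differ. Judge growth against both, and report both baselines if they disagree.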